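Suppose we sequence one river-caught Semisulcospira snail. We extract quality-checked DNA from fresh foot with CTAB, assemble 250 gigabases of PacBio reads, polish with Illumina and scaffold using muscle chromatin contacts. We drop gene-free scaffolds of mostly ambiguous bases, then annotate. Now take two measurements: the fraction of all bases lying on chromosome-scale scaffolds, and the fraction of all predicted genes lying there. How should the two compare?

Consider what the cells go through. A foot cell stays intact until dissection, then is quickly lysed in CTAB or fixed for contact mapping, so its sequence and chromosome linkage survive. Unique, gene-bearing DNA assembles well and gives contacts that can be mapped. Satellites and other repeats tend to break the assembly and give ambiguous contacts, so the unplaced remainder is usually relatively poor in real genes.

A bacterium in the foot mucus takes the same trip. It has little time to multiply in fresh tissue, but it lyses too, and its DNA passes purity checks. If assembled, it would lack contacts with snail chromosomes and remain unplaced. That could matter because bacteria carry roughly a thousand genes per megabase, against ten to twenty in the snail. One complete bacterial genome could add a few thousand predictions while barely changing the base count, and your ambiguous-base filter would not remove it.

It has to assemble first, though. For a genome of roughly 2 Gb, your reads give about 60-fold coverage per chromosome copy. Reaching tenfold coverage would take about one bacterium of a single strain for every six snail cells. An abundant symbiont could manage that, but foot is mostly host muscle, with a mixed surface community divided among many strains. Scattered bacterial reads and a few contigs are more likely than enough sequence to reverse the comparison.

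I would expect the two fractions to be high and fairly close, with the gene fraction probably a few percentage points above the base fraction, assuming repeats are masked before annotation. Dropping gene-free scaffolds narrows the gap slightly, since it raises only the base fraction. If the gene fraction instead comes out clearly lower, inspect the unplaced scaffolds for dense intronless genes, unusual GC content or depth, and bacterial matches before interpreting it as snail biology.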